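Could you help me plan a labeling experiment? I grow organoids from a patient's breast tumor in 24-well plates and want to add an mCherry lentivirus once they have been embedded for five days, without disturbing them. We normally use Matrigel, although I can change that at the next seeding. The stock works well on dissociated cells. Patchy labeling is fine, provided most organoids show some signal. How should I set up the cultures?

Change the matrix at seeding, because set Matrigel blocks nearly all labeling. Mix packed 0.5 wt% alginate microgels 1:1 with Matrigel at 4 °C, seed near the surface and set at 37 °C for 5–10 minutes. Add vector to the medium on day five. Expect most organoids, perhaps nearly nine in ten, to turn positive, which neither Matrigel's behavior nor bulk alginate's tight mesh would predict. Avoid extra alginate, which can alter organoid shape. Evidence across tissues and reporters is lacking, so pilot dose and exposure with pure Matrigel, suspension and vector-free controls.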